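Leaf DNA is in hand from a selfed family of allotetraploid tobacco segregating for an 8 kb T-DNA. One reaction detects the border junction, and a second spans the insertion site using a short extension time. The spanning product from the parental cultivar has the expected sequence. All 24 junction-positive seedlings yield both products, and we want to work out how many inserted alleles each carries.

A seedling has two, one or zero intact target alleles. With two or one, the perfectly matched target outcompetes its homeolog. With zero, the target is too long to amplify, so the homeolog may produce an equally sized band. Hence neither band size nor the cultivar's sequence establishes zygosity.

It follows that we must sequence each carrier's own spanning product and compare it with both subgenomes. Target-specific bases imply one inserted allele, and exclusively homeolog-specific bases probably mean two. If all 24 match the target, although about eight homozygotes were expected, we should suspect an abnormal insertion.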